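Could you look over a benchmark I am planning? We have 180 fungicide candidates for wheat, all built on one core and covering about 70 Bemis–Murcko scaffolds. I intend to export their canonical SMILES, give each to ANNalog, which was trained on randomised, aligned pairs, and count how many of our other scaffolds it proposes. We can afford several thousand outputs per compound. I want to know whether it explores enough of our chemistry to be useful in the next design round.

Each output is built token by token from a particular input string, so your count depends on how the molecule is written. For ANNalog on orexin-2 antagonists with a common core, canonical inputs recover about one scaffold in twenty, even with thousands of samples. Strings that open with the core recover about a fifth, and forcing the decoder to begin with that core gives nearly a quarter. Your export could therefore make a useful model look poor.

1. Express your core as a substructure query and locate it in every candidate.
2. Shuffle the atoms repeatedly with RDKit's RenumberAtoms, writing each version with canonical=False.
3. Keep one string per compound that opens with the core, and confirm this with _smilesAtomOutputOrder. Simply rooting the string at a core atom can let it leave the core early. Take the most care here, since rewriting the input brings most of the gain.
4. Give the decoder the opening core tokens as though it had already generated them. Check that they leave open every position you want varied.
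5. Draw 5,000 outputs per compound by multinomial sampling. A temperature of 1.2 and dropping invalid partial strings are workable choices, though not established as the best.
6. Divide the distinct known scaffolds recovered by the number known, leaving the input's own scaffold out of both counts. Average over compounds.

Your fungicides may be very different from those antagonists, so begin with three dozen. At equal budget, compare recall and core retention for canonical, randomised core-late, core-first and forced-core inputs. The core-late group matters because randomisation itself, rather than core position, could explain the gain from rewriting. A tie with core-first would mean that shuffling is enough for unforced runs, and a win for canonical strings would mean keeping your export.

Plan on core-first inputs with the core forced for all 180, and change that only if this small comparison favours another format.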